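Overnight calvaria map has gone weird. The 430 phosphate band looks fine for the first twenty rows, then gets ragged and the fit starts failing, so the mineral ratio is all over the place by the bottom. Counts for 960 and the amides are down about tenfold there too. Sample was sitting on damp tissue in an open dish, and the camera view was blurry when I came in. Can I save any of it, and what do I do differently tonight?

The sample most likely dried and moved out of focus, as thin calvaria curl and the tissue underneath shrinks. That explains the blur and all the bands falling together, with the weak 430 failing first. Refocus on a bad row: if the counts return, it was focus. If the bone is still wet and flat, suspect thermal or stage drift.

Keep the first twenty rows, cutting off where the 960 counts or the ratio start trending. Below that, try averaging neighbouring pixels and integrating fixed windows instead of fitting. You could use 960 over amide I across the whole map if the amide is still measurable, but treat the lower part as qualitative, since drying and defocus can shift ratios. Remap it if you need numbers.

Tonight, rehydrate the bone in PBS for an hour and secure its edges to a rigid support, with no tissue underneath. Ideally, submerge it and use a water-dipping objective, with plenty of liquid and the dish mostly covered. Otherwise, seal it in a humid chamber under a quartz coverslip. Let it settle for 30 minutes, enable focus tracking if available, and recheck the first point after a few test rows before leaving. If you can't keep it wet, run shorter maps tomorrow and refocus between them.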